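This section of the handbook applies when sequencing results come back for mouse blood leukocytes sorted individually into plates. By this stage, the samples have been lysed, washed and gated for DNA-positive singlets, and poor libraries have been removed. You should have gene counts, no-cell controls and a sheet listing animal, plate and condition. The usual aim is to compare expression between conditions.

1. Score all wells for globin, because red cells can accompany a nucleated cell even after repeated lysis. Use the mean of log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and note globin counts over total counts. Be prepared for about four in ten to be positive, but measure this, as supporting evidence is limited.
2. Inspect histograms of the score and individual genes to identify the source. Distinct shared peaks point to co-sorting, whereas a uniform level also seen in controls points to ambient RNA.
3. Place tier boundaries in your own valleys, since depth and scaling move the peaks. Otherwise, leave the score continuous. Tiers may reflect red-cell maturity, so do not read them as cell counts.
4. Keep clear leukocytes with enough non-globin counts, because rejecting all positives wastes many usable cells.
5. Add tier as a covariate when modelling expression or genes detected. Globin takes up reads and can bias both, even in wells that pass ordinary filters.
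6. Cross-tabulate tiers with animal, plate and condition to expose confounding. Adjustment is not guaranteed to work, so confirm that clusters are independent of tier and that findings hold in globin-free wells.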